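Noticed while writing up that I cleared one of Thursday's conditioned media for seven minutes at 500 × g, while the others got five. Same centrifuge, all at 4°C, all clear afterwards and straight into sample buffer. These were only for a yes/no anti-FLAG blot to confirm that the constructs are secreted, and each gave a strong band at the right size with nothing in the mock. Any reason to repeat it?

No, there's no reason to repeat it. That spin only removes cells and large debris, and soluble secreted protein won't pellet at 500 × g in either five or seven minutes. Strong bands at the right size with a clean mock answer your yes/no question. Record the actual time in your notebook and carry on writing up.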